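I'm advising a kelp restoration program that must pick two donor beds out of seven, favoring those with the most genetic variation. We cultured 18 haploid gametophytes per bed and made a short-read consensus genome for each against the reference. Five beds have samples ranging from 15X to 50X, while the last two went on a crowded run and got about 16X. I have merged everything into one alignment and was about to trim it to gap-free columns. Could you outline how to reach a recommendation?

Keep the untrimmed alignment. Gaps concentrate where kelp differ from the reference, so trimming across 126 genomes could remove most of the variation you hope to conserve. Yet simply using every sample would penalize the crowded run, because fewer reads make genomes appear more similar.

First, decide which gametophytes are deep enough. After masking weak calls individually, chart depth against each one's distance from the reference and from a fixed panel roughly equally related to all beds. Put your threshold where the rise tails off.

Second, score the beds with samples above that threshold. Diversity is the mean, across pairs, of mismatches divided by all positions read in both members.

Third, handle any bed lacking two such samples separately. Take roughly 16X gametophytes from one well-sampled benchmark bed, and divide the shallow bed's diversity by theirs across the same regions. Express the deep beds relative to that benchmark's deep samples, so all seven share a scale.

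Finally, look for a lingering slope with depth. If it could reorder the leading beds, correct for it or sequence them further before choosing donors.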